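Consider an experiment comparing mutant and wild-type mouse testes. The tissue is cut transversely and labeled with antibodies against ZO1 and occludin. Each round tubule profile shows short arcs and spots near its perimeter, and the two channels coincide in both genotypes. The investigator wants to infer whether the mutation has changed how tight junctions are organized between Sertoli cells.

Start with how a spot arises. Junctions encircle each Sertoli cell, joining into a mesh on a roughly cylindrical surface. A transverse slice produces a spot where it crosses a strand and an arc where it briefly follows one. A perfect mesh therefore already looks interrupted.

Now break the strands, leaving both proteins in the pieces. Slicing again yields basal, doubly labeled spots and arcs. Since both structures can give the same image, that image cannot establish even gross integrity.

Connections lie within the cylindrical surface, so that surface must be imaged. Tease out fresh tubules, fix them whole, stain for ZO1 and mount them. Because the wall curves, collect confocal stacks and make maximum-intensity projections. Because the opposite wall would superimpose another mesh, exclude it. Then look for closed outlines versus fragments, sampling several regions to allow for stage differences.

Controls prepared simultaneously must show connected outlines, or handling could explain the breaks. Geometry does not tell us how mild a defect is detectable, and that remains untested.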